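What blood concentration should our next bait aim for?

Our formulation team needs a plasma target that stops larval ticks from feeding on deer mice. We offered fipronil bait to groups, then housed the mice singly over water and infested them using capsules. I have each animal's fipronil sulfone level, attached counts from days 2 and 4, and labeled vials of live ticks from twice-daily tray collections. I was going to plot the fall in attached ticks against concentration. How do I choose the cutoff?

**Best answer:** Plot the number of replete larvae recovered from each mouse against its sulfone concentration, and base the target on that. Your vials hold the outcome you need.

The fall in attachment can be zero on a mouse that shed fed larvae, because microscopy overlooks feeders, corpses remain attached, and newly visible larvae mask departures. Poorly protected mice would look protected, and you could set the target too low.

Sort each vial into flat and replete larvae. Confirm that all controls produced repletes and that similar fractions of applied larvae are accounted for across groups. Look for the concentration above which replete counts stay at zero. Within concentration bands, express protection as 100 × (1 − treated mean / control mean). After about eight weeks, redo this with nymphs per mouse.

Keep the low-concentration animals in the analysis. Shared bait hides intake, and one light eater may have produced every survivor. If only a mouse or two define the boundary, call it provisional and test more animals near it. Any target will still need field validation.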